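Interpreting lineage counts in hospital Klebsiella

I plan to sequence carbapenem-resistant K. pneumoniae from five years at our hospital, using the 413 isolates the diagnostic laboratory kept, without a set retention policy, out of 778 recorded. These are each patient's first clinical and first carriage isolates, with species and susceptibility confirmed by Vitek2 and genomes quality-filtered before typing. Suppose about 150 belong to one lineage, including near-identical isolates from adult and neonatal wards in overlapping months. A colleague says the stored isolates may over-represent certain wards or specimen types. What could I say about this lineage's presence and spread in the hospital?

Let's follow a resistant organism from the patient to our count. It first has to be sampled, so unscreened carriers drop out before we reach the 778. Keeping first isolates then leaves behind later acquisitions, and picking a colony leaves behind any co-carried strains. These losses hide members of a lineage but cannot invent them. One patient can contribute both a clinical and a carriage isolate, though, so we need to count patients separately.

Next comes the freezer, where we lose 365 isolates, or 47%. Your colleague could well be right, because staff may favour blood cultures, neonatal cases or suspected outbreaks. How far could that move us? The lineage makes up about 36% of the stored collection. If none of the missing isolates belonged to it, its share would be 150 of 778, or 19%. If all did, it would be 515 of 778, or 66%. Its exact share is therefore uncertain, but even the lowest figure is substantial.

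After thawing, an isolate might fail to grow, lose a resistance plasmid or fail sequence filtering. Vitek2 can also confuse close relatives of K. pneumoniae, which the genomes will resolve. None of this plausibly manufactures 150 related chromosomes. Likewise, selective storage can hide links between wards, but it cannot make unrelated isolates nearly identical.

We can therefore say that this was a major lineage, accounting for at least about a fifth of recorded isolates and occurring in both adult and neonatal wards. Near-identical genomes in overlapping months strongly support spread within the hospital or a shared source, especially since newborns have little outside exposure. They do not establish the direction or route. We should report 36% as the share of stored isolates, and compare stored with unstored records by ward, specimen and year before making claims about trends or which ward was worst affected.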